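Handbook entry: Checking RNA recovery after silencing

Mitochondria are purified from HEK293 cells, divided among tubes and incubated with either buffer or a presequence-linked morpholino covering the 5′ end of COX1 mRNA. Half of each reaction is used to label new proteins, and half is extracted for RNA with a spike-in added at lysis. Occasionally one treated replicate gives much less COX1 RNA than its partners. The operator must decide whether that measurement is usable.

In living human cells, this morpholino can rapidly deplete COX1 mRNA without cleaving it, whereas one binding internally does not. Impaired translation is the suspected cause, though ribosome inhibitors give mixed results between labs. Here the mitochondria were purified before treatment, so RNA levels should stay unchanged. Troubleshoot the low replicate as usual.

1. Check the spike-in, because poor recovery points to a problem during or after extraction.
2. Examine several untargeted mitochondrial transcripts. A shared drop with a normal spike-in suggests lost or damaged mitochondria.
3. Calculate ΔCt as COX1 Ct minus the mean Ct of those transcripts. Subtract the buffer control's ΔCt to obtain ΔΔCt, and take 2^(−ΔΔCt). A value near one confirms the expected stability in your preparation.
4. Repeat the measurement or reaction if the discrepancy remains, because a lone low tube most likely reflects handling.
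5. Score silencing from the protein labeling, since steady RNA is compatible with a complete block. Check RNA and synthesis afresh whenever you change targets or move into cells.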